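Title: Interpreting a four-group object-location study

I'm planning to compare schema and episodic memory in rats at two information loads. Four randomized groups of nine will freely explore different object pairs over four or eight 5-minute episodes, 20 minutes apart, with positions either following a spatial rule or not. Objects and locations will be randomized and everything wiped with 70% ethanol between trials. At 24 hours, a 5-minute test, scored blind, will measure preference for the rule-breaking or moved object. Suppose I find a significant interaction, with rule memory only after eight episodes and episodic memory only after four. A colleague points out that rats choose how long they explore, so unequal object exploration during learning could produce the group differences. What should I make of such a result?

Your test measures which object a rat finds more unexpected. Without memory, randomized objects and locations and cleaning between trials should leave preference at chance. Exploring more during learning cannot itself favour the correct object, although exploring too little could hide a memory.

To produce your crossover, though, exploration would have to favour the rule group at eight episodes and the episodic group at four. A general difference in curiosity or fatigue would push both tasks the same way, and randomization makes a chance sorting of keen explorers into just those groups unlikely. The best version of your colleague's argument is that rats lose interest by episode eight and barely encode the last arrangement. That would need a substantial decline, which fresh objects and short, spaced episodes work against. You can check total and final-episode exploration in your recordings.

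I would take the result at face value: provided the successful groups exceed chance, information load affects the two kinds of memory differently, with eight episodes supporting rule memory and four favouring episodic memory at 24 hours. Report exploration times alongside it, but unequal exploration is an unlikely explanation and no reason to redesign the study.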